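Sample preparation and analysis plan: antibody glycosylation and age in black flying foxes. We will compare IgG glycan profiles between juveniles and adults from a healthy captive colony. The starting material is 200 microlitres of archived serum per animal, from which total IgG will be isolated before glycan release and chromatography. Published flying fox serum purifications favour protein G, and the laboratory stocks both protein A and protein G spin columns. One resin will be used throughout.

We will use protein G, as published. Serum preferences can mislead when the target is a recombinant antibody, whose single subclass and Fc contact residues should guide the choice; recombinant black flying fox IgG1, for instance, also purifies on protein A. Our target is total IgG from serum, the same material those methods describe, so their preference applies directly. Diluted serum will be loaded below column capacity, washed at neutral pH, eluted at pH 2.7 and neutralised immediately. We will check purity on a reducing gel and process both age groups together before profiling glycans.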